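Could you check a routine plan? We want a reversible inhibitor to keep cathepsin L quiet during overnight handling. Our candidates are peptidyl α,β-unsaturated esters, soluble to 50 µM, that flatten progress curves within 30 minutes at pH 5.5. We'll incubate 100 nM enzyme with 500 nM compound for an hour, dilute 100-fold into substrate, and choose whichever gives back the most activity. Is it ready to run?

Precipitation is the usual worry with such peptides, but you are a hundredfold below the solubility limit. My concern is that you will decide something never happens after looking once, at a time chosen from a faster event. Until a slow process has had its chance, it looks just like an absent one.

When an enzyme is injected into a mouse's brain ventricles, for instance, staining shows it mainly around vessels the next day and in neurons only later, possibly because transport is slow. An early look suggests that delivery failed.

Your fast event is the loss of activity, and the one you could miss is permanent inactivation. These esters probably form a tight complex first and a covalent bond much later. Your winner might release the enzyme after an hour, yet destroy your stock by morning.

So the plan needs a second time point. A mild Michael acceptor can suppress cathepsin L in 30 minutes and take hours to become irreversible, which means progress curves cannot set the preincubation. Dilute after both 1 and 12 hours, into substrate at about five times Km. Divide each final rate by that of an equally aged vehicle control, since the enzyme alone can lose around 40% overnight. Include known reversible and irreversible inhibitors at both times. Reject compounds whose recovery sinks towards zero, and choose one whose recovery stays substantial and stable for as long as your handling takes.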